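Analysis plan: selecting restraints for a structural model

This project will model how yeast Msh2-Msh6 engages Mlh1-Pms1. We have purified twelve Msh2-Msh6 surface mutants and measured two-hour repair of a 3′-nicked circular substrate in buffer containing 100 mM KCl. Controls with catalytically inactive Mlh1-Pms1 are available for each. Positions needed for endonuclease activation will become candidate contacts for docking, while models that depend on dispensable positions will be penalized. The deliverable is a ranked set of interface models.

No position will be labeled dispensable from the existing measurements. A mutant with a serious activation defect can repair normally at 100 mM KCl, and misclassifying it could penalize the correct interface. The inactive-enzyme controls offer no protection, because the concealing repair also runs through Mlh1-Pms1. Classification will therefore rest on how each mutant responds to salt relative to wild type.

1. Total salt will be computed for every stage as Σ(concentration × added volume)/reaction volume, including protein storage buffers, and equalized among samples.

2. Exo1 will start near 0.2 nM with 5 nM DNA. It will be adjusted until little repair remains without Mlh1-Pms1, since excess Exo1 can bypass incision.

3. DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC will be preincubated for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese before the other proteins are added.

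4. The primary comparison will pair every mutant with wild type at 100 and 140 mM total KCl. If wild-type activity declines, the highest intermediate concentration that preserves it will replace 140 mM.

5. Thirty-minute nicking reactions, lacking Exo1, RPA and polymerase, will use identical salt totals. The nicked strand will be probed after denaturing electrophoresis.

6. Relative activity, (mutant − background)/(wild type − background), will be reported by assay and concentration from at least three experiments.

Mutants whose ratios are low throughout or decline with salt will supply candidate contacts, recognizing that a functional defect does not prove physical contact. Where assays conflict, we will raise salt in the passing assay, lower it in the failing one, and look for both outcomes to reverse.

The upper concentration has little evidence behind it as a general cutoff, and these assays can miss functions needed in cells. A position will count against a model only if its mutant also proves proficient genetically.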